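Splicing reporters are meant to reveal whether a short sequence changes where RNA is cut and joined. Each candidate is scored against a supposedly neutral insert. If that insert happens to suppress a splice site, real suppressors look idle and idle sequences look like enhancers.

In another assay, bacteria are tested for capture of non-infectious virus particles. Particles without the targeted envelope protein serve as the blank, but can cling nonspecifically more than complete ones, probably through sugar binding. Capture is then underestimated. Both blanks contribute something that the test sample doesn't share.

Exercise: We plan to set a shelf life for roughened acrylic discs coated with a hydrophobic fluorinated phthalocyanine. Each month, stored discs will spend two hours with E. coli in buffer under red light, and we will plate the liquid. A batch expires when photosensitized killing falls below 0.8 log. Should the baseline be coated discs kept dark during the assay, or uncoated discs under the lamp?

Solution: One option swaps the material as well as removing the treatment. Any activity peculiar to the substitute is then charged against the treatment. Uncoated discs, like the insert and the stripped particles, have such an activity: they can remove about half the cells, probably by adhesion. That deduction of 0.3 log would fail a batch that really kills 1 log.

Choose the dark coated discs. The fluorinated coating can nearly eliminate the bare loss, hydrophobic though it is, so that loss is the wrong thing to subtract. Evidence is sparse and ageing might change the surface, so run lit and dark coated discs in triplicate every month, and take the difference in log reduction. Include a lit and dark bare pair, and deduct only the difference between them, which measures damage from the lamp.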